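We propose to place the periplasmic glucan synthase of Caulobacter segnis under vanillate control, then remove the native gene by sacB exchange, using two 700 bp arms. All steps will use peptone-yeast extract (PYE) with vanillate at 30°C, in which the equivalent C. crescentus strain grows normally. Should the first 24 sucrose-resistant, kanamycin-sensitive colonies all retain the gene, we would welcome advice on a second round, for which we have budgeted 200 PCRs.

Most reviewers would ask whether lopsided homology favours a return to wild type, but your arms are the same length. My concern is that the conditions for making a strain are being justified by the health of one already made. A cell under construction must survive DNA uptake and selection, then found a colony alone. If one of its protective systems is abnormally expressed, it may fail those tests in surroundings that it could otherwise tolerate.

Here the protection comes from periplasmic glucans, which support the envelope at low osmolarity, and PYE is a dilute medium. If new deletants die while revertants live, your 200 PCRs will merely catalogue revertants, and you may abandon a sound construct. No hits among 24 independent colonies would already put the frequency below about 12%, far from the expected half.

The C. crescentus OpgH depletion strain that you cite should itself be built in M2G minimal medium with inducer. Construction can fail in PYE, probably for osmotic reasons, although the two media also differ in nutrients. For C. segnis this is a suspicion, which your second round should test. Check the complementing copy, then restart from transformation in M2G and PYE side by side. Keep the M2G series in that medium, with 0.5 mM vanillate, through recovery, integrant selection, outgrowth, sucrose counterselection and patching. Allow three to five days per plating, and screen 24 colonies from each series.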